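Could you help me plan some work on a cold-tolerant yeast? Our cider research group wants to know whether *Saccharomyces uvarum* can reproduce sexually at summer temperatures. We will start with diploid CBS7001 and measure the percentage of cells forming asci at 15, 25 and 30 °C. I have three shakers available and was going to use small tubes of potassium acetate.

Use acetate plates at all three temperatures. For CBS7001, 30 °C is near the hot limit, and liquid can make sporulation look all but impossible when plates still support it. Tubes would serve at 15 and 25 °C, but mixing methods would confound your comparison.

For each temperature, grow a 5 mL YPD overnight at 25 °C. Collect the cells at 2000 rpm for two minutes, add 450 µL of sterile water, and spread 150 µL onto each of three plates (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Incubate for ten days. Within the following three, scrape a quarter lawn into 1 mL of water and score at least 200 cells twice. Report asci as a share of asci plus unsporulated cells, listing four-spored asci separately.

Because reproduction requires living spores, also dissect about 24 tetrads per temperature, bearing in mind that incomplete asci go untested.

Expect this species to fail at 37 °C even on plates, so keep 30 °C as your warmest condition.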